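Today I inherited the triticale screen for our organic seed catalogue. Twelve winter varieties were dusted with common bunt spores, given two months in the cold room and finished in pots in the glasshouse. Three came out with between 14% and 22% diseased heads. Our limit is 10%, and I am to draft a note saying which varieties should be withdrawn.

Those two months of steady cold catch my eye. Wheat raised that way can exceed 10% despite having resistance that holds outdoors. Evidence is limited even for wheat, so I must check triticale directly before recommending withdrawals. My note will call the three failures unconfirmed. I will sow all twelve outside for two autumns, in replicated plots with the same spores and a susceptible wheat to show that infection took. A variety goes only if more than 10% of its heads are bunted in both field seasons.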